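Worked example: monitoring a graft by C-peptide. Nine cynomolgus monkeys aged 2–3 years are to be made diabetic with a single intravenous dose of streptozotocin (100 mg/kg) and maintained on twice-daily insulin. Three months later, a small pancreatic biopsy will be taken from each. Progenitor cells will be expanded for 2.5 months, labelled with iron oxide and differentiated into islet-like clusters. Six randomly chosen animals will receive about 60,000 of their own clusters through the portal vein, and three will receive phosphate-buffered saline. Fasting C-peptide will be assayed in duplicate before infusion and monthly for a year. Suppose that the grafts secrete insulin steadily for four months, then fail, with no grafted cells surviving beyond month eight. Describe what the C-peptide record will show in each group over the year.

Because these are autografts, the assay cannot distinguish graft C-peptide from pancreatic C-peptide, so your prediction depends on the native background staying comparable. Young monkeys might recover some beta-cell function, which could hide graft failure. However, 100 mg/kg streptozotocin generally produces severe, lasting diabetes in this species, and your baseline comes about five and a half months later, after any early recovery should have appeared. Both groups also share the same age, treatment and biopsy. To mask failure, recovery would have to rival the graft's output and occur selectively in recipients, which is unlikely.

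Insulin treatment may not cancel quite so neatly. Injected insulin contains no C-peptide, but it lowers glucose and thereby suppresses secretion, and recipients may need less of it while their grafts work. This could alter the height of the rise, though it should not sustain a difference once the grafts are gone. Sample before the morning dose and record glucose alongside.

Streptozotocin can also damage the kidneys, which clear C-peptide. Both groups have that exposure, and reduced clearance of very little secretion still gives a low concentration. Substantial renal decline would be needed to imitate a graft, and creatinine would flag it.

You should therefore see both groups start low, possibly near the detection limit. The saline group should stay low and roughly flat all year. Recipients should rise above baseline by the first monthly sample, hold an approximate plateau through month four, and then decline as secretion fails, reaching the saline range by month eight, or earlier if secretion stops before the cells die. They should remain there through month twelve. C-peptide clears within hours, so there will be no lingering tail, and any iron retained in the liver will contribute nothing to this record.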